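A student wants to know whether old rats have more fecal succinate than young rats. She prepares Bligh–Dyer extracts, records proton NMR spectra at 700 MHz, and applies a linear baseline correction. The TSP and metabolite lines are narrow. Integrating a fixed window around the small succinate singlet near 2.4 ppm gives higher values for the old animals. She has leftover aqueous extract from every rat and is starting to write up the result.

**Question 1. Do the larger integrals establish that old rats have more succinate?**

They do not. These extracts can retain broad signals at 1–5 ppm, probably from macromolecules, beneath perfectly sharp lines. Each integral equals the peak area plus mean background height times window width. If background contributes a fifth of the total, the result is 25% too high. Weak peaks suffer most, and an age difference in background could pass for a difference in succinate. Neither normalization nor a linear baseline removes it.

**Question 2. How should she find and remove this contribution?**

She should superimpose the spectra at one scale, magnify 1–5 ppm, and test whether the levels between peaks differ by age. If they are flat and consistent, no correction is needed.

Otherwise, her best option is ultrafiltration and remeasurement. She rinses 3 kDa filters ten times to remove glycerol, then centrifuges the samples through them at 14,000 × g and 4 °C for 30 minutes.

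If she can filter only some, she uses matched aliquots from both ages as references. She divides a search width W by the hertz per point to obtain n. From each point of each phased, unfiltered spectrum, she subtracts the lowest value within n points on either side. She then subtracts the mean of the result's first sixteenth, which must be signal-free. Starting at 175 Hz, she tries several widths, since small ones cut into peaks and large ones leave background. She applies the width best reproducing the reference baselines to every rat, excludes the widened water region, and reintegrates.

**Question 3. When can she believe the difference?**

The baselines should now coincide, and the difference should survive neighboring widths and appear in filtered aliquots. Comparing raw and corrected integrals estimates the bias. Support for the correction is limited and mostly visual, so she should confirm succinate by standard addition.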